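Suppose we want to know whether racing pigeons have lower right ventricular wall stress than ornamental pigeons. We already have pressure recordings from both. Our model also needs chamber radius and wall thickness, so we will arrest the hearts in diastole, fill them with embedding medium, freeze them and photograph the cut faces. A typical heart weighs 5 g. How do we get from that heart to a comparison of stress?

You know that stress scales with pressure times radius over thickness. Two of those terms depend on what you do with the syringe. Most of you would inject the end-diastolic volume, about 1.4 mL, to be realistic. Yet even one stroke volume can rupture the right wall in the cold, probably because the medium expands after the muscle has lost its give. A split wall gives you neither a usable radius nor a usable thickness. And if thinner walls split more readily, discarding them biases your comparison.

So estimate stroke volume in millilitres as 0.175 times heart mass in grams raised to the power 1.05, and halve it. Our pigeon gets 0.47 mL in each ventricle, just to outline the chambers. This is a rule of thumb with little testing behind it, so section some frozen spares and reduce the fraction if they tear. Then treat both breeds identically and measure only intact hearts. Call your answer a comparative stress index, because this frozen geometry need not be the geometry in flight.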